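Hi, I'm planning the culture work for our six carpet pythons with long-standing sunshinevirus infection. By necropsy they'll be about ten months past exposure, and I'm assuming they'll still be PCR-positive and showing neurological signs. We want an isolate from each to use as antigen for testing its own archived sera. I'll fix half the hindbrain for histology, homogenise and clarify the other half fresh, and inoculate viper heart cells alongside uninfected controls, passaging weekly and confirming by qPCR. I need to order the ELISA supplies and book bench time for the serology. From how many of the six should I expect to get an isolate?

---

Does a positive PCR at ten months mean culturable virus? Not necessarily. It shows RNA, and neurological signs can reflect old damage. Are viper heart cells the obstacle? I doubt it, since they support sunshinevirus. Fresh tissue avoids freezing losses, and hindbrain is a sensible site.

What state will the virus be in by then? Its paramyxovirus relatives give me a clue. Measles and distemper viruses can persist in brain by spreading between cells while releasing few infectious particles. I can't be sure sunshinevirus does this, but months of brain infection make it plausible.

So what does the preparation do to such a sample? Homogenising releases free particles, but it also kills the cells sustaining the infection. Clarifying then discards much of the cell-associated material. Grinding also mixes virus with any neutralising antibody in the tissue and its blood. A strongly PCR-positive supernatant could therefore infect nothing.

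Would weekly passage rescue it? Only if something infectious went in. Leftover inoculum RNA could even make early passages look positive, so only a rising signal would convince me. Do six snakes give six independent chances? Not really. They share the same timing and processing, so they may well fail together.

Does the serology need each animal's own isolate? Probably not. Polyclonal sera should recognise a shared antigen, although you would lose the comparison with each snake's late virus.

I would plan on no isolates and treat one or two as a bonus. I am moderately confident that most cultures will fail, though I am reasoning by analogy. Order supplies and book time around antigen from the exposure stock or another existing isolate. If individual isolates still matter, keep some of the fresh hindbrain as living tissue for co-culture, without making your schedule depend on it.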